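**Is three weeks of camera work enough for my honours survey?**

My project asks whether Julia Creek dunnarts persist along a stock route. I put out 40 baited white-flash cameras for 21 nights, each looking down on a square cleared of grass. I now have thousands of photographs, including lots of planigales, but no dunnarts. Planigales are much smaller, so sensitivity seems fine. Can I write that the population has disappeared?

No, because you would probably have got this result with the dunnarts still there. A camera can be sensitive enough for a planigale and still miss an animal that seldom walks beneath it. Your arrangement tends to pick up Julia Creek dunnarts at around a tenth of the box-trap rate. They might avoid the flash or the bare ground, although that is untested.

What you need is their detection rate with your method where they definitely occur. Divide independent events, separated by at least ten minutes, by working camera-nights to get p. The probability of any detection is then 1 − (1 − p)^n. A ballpark p of 0.0005 and your n of 840 give just 34%. The same effort with box traps, at about 0.005, would exceed 95%, although sparse or patchy populations lower both figures.

Write "inconclusive", state the probability, and propose Elliott trapping over several sessions. The evidence is narrow and labs don't all agree, so try both methods on occupied grids before relying on these rates in your thesis.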